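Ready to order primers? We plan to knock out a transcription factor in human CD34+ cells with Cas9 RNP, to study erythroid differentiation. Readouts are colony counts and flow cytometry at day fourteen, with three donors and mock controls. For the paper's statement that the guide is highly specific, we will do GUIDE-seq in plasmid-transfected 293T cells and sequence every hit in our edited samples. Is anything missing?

Best answer. Look at how a site qualifies for sequencing: it has to show up in a different experimental system first. With two filters in series, the second sees only what the first lets through. That is safe only if the first catches everything that matters to the second.

Your first filter is 293T, and prolonged Cas9 expression doesn't guarantee that coverage. Some breaks are too infrequent to capture a tag, and the order of susceptibility can change in progenitors, conceivably because of chromatin, repair or delivery. Rare edits would hardly explain a large differentiation phenotype, but your specificity statement could be overstated.

You need predicted candidates as well, since these can be measurably edited in CD34+ cells while the entire GUIDE-seq list is clean. How commonly is unknown. Before ordering, run a genome-wide search such as COSMID (up to three mismatches, 19 PAM-proximal bases), and expect dozens of primer pairs for the two lists together. Deep-sequence all of them in your edited and mock progenitors, and report how the sites were nominated, how many you tested, and the detection limit.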